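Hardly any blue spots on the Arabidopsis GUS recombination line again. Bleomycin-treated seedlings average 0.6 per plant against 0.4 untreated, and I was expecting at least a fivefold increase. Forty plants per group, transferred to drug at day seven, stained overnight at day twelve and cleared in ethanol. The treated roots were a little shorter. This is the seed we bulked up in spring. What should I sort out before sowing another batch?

My best bet is that the seedlings saw too little active bleomycin, since the roots were only slightly shorter. It loses activity with storage and repeated thawing, so I'll make fresh stock, freeze single-use aliquots and add it to medium cooled to about 50 °C. Treating in liquid half-strength MS would also expose the leaves better than agar does.

Next is the spring seed, which could be segregating, mixed or partly silenced. A background of 0.4 is plausible for these lines, so at least some plants have a working reporter. I'll check about 100 seeds on the line's selection and return to the older stock if resistance is patchy. Weak staining comes third, and calls for fresh X-Gluc, 0.1% Triton, vacuum infiltration and up to 48 hours at 37 °C.

One pilot should separate these: old and spring seed, twenty plants each at zero, one, three and ten times my dose, with a constitutive GUS control. Stunting and spots at my usual dose would implicate the old drug, a response only in old seed would implicate the bulk, and a pale control would mean staining.

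If both lots are stunted without extra spots, I'll try a one-day pulse and a week's recovery, with mitomycin C or UV-C as the fallback. The full sowing can wait until then.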